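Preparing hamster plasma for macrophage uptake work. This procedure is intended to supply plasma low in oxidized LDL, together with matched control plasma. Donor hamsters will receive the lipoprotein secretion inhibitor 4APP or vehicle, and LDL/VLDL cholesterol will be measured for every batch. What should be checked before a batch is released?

Releasing batches on cholesterol alone could mislabel them. In wild-type C57BL/6 mice, 4APP halves LDL/VLDL cholesterol but nearly doubles isolated LDL's oxidation per unit protein, apparently preserving the total. That offset isn't established for hamsters, so measure directly.

1. Collect both groups' plasma with antioxidant to limit further oxidation.
2. Run apoB capture with E06 detection on equal, equally diluted volumes. Stay within the linear range, because saturation reports oxidation per particle.
3. Try per-volume signal first as your release criterion. If it drops clearly less than cholesterol, reject the cholesterol-based label.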